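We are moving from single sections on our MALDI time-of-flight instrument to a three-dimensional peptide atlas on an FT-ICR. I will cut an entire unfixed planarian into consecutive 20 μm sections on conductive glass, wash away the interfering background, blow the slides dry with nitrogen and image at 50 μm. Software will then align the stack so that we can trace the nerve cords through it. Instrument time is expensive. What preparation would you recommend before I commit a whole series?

Dry the series through supercritical CO₂, with no evaporation beforehand. Washed planarian tissue can fracture under nitrogen or in a desiccator, probably because retreating menisci impose a pressure of about 2γ/r, where γ is surface tension and r is pore radius. Each section would break differently, and neither mass resolution nor alignment software can restore missing anatomy. A supercritical fluid has no meniscus.

First confirm that your slides fit a critical point dryer. Then treat every slide as follows.

1. Record an optical image of the unwashed sections.
2. Give them 10 s in ice-cold 150 mM ammonium acetate and, without pausing, 30 s in pure isopropanol.
3. Load the slide wet, under roughly 10 ml of isopropanol, adding more if any section is exposed. This transfer is the step to guard most closely.
4. Run a slow fill of bone-dry liquid CO₂ for 90 s and a normal fill for 30 s.
5. Flush out the alcohol with liquid CO₂ for 4 min. Dryers differ, so extend this if any remains.
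6. Bring the chamber past 31 °C and 1200 psi and stay there for 4 min.
7. Lower the pressure gently to 550 psi, keeping it warm enough that no liquid returns, and vent.
8. Record another optical image, then deposit α-cyano-4-hydroxycinnamic acid by sublimation to about 0.2 mg/cm².
9. Humidify for 225 s at 85 °C in a chamber containing 1 ml of 5% acetic acid.

Rehearse on a spare animal, because the improvement has not been quantified and adhesion to your glass may differ from that to silicon. Alternate sections between this route and nitrogen, comparing fractures, peptide signal and spread beyond the tissue edge. Check that interference at m/z 1500–1600 has cleared and that known neuropeptides match nuclear-stained ganglia. Allow for occasional tissue loss even so.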